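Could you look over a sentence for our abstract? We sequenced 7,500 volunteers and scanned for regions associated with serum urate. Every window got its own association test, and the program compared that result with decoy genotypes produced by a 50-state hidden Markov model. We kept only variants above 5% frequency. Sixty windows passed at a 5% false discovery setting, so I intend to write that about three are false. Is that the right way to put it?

Writing "about three" could make your list sound cleaner than it is. Your decoys are hidden Markov knockoffs, which can let through excess false windows under marginal tests. Neither 50 states nor your frequency cutoff prevents this.

Switch to sequential regression knockoffs, which are better calibrated for such tests. Cluster tightly linked variants, predict each dosage from correlated neighbors outside its cluster and their knockoffs so far, and add shuffled residuals to the predictions. Create five sets jointly and score everything by −log10(p), with ancestry components as covariates.

Rank windows by their best score minus the median of the remainder. Use the lowest cutoff at which (1 + knockoff wins)/(5 × max(1, real wins)) is at most 0.05, and retain the real wins reaching it.

Then check that generator and test work together. Plant realistic causal effects in hundreds of simulated traits on your genotypes, and average the false share of selections, treating empty lists as zero. Until then, write, "The nominal false discovery rate was 5%, and the true rate may be higher."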